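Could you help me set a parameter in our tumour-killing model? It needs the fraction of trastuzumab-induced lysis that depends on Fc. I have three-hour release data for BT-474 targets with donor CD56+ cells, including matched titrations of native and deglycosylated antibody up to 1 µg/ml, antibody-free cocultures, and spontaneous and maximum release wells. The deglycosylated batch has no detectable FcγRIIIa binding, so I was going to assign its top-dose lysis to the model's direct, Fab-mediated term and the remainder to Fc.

Primary CD56+ cells can kill targets coated with a deglycosylated antibody even when binding assays and NK92 cells detect no activity. At 1 µg/ml, that killing can approach 40% of the parent's. Your split could therefore create a large Fab-mediated term out of killing that actually needs Fc.

First calculate specific lysis as 100 × (sample − spontaneous)/(maximum − spontaneous). Subtract each donor's antibody-free coculture lysis from both titrations, and fit them separately with four-parameter logistic curves. The parent's plateau gives total antibody-induced lysis. The control may look like a weak antibody, shifted a couple of hundredfold, although this figure rests on narrow evidence. If it has no plateau, record its top-dose lysis and the shift at equal lysis.

Next, measure the Fc-independent term with equimolar F(ab')2 fragments, supported by CD16 blockade and antibody-treated targets without effectors. Using baseline-corrected values at a matched dose, estimate the Fc-dependent fraction as 1 − (fragment lysis/parent lysis). Check the fragments for intact IgG and the control for remaining glycosylated antibody. Until then, leave the fraction unassigned.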